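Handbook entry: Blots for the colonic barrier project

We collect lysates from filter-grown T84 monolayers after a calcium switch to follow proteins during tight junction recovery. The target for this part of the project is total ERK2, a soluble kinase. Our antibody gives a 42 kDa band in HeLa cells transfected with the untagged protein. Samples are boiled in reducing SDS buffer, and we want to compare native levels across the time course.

1. Read the endogenous band at 42 kDa, level with the transfected control. That expectation can fail for native claudins, whose membrane assemblies may survive SDS and need whole-lane imaging and knockdown for identification. ERK2 is soluble and runs as a monomer after boiling and reduction, so the usual reading holds.
2. Probe the normal region of the membrane, because there is no SDS-resistant assembly to search for.
3. Normalize unsaturated signals to total protein and compare the time points, so that uneven loading is not mistaken for regulation.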